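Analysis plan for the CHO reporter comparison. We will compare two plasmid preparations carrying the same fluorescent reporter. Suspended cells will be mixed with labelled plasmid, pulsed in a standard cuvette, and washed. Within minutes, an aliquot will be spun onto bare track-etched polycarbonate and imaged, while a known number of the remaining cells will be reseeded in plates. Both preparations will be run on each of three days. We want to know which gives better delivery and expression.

We will interpret differences in signal as differences between the preparations, with no additional surface comparison. Membrane chemistry matters when cells are spun onto nanopores and promptly pulsed through them. Delivery then probably depends on a rapidly formed seal, and an alumina coating can greatly outperform bare polycarbonate. Here the pulse is given in a cuvette, before any cell touches the membrane. The polycarbonate only holds cells for imaging, so sealing plays no part in uptake.

For each day, we will set the positive threshold using untreated cells and calculate the labelled fraction as positive cells divided by all cells scored. At 48 hours, we will record the expressing fraction and absolute cell count in the plates. Their product, divided by the number reseeded, will be the primary outcome. Cells pulsed without plasmid will show how much loss comes from the pulse itself.

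We will pair the preparations by day and report each difference and the mean. With only three independent runs, small differences will be treated as unresolved.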